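Why would a neuron that follows a stimulus closely score near zero? According to my reading, rhythmic current through the cerebellum can make downstream cells fire twice per cycle, half a cycle apart. The standard score adds those timings as directions, and they cancel.

Sequence learning offers a milder version. People slow down when a rehearsed pattern of key presses changes, but soon adjust, so the block average probably understates the jolt. Both summaries lose a strong effect by merging unlike parts.

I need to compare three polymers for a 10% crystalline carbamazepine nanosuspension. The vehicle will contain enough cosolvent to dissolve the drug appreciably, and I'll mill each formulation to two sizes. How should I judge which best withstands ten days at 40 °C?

A light-scattering average would merge unlike particles too. My case is nearer the key presses, with persistent nanoparticles obscuring rare needles as later responses obscure early ones. I might reward a polymer that permits recrystallisation. Those researchers can replot their data, but my needles might settle without ever being recorded.

I therefore need microscopy before any ranking. Azelaic acid grows needles despite steady readings, especially when finely milled and warm, and I should test whether carbamazepine does likewise. I'll inspect undiluted, redispersed samples at 200× and 500× before and after storage, keeping the slides wet. Needles over 2 µm will eliminate a batch, even if it has the smallest and steadiest Z-average.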